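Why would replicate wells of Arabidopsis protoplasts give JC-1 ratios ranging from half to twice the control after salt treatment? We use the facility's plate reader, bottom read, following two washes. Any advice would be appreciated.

Most likely the washes are leaving different numbers of intact protoplasts in each well. Salt-stressed protoplasts burst easily and survivors settle unevenly, so a bottom read may sample a clump or bare plastic. Dye precipitates and chlorophyll background can add to the scatter.

Inspect the extreme wells under a microscope and compare their raw channels. Sparse or patchy cells point to handling, while red specks outside cells indicate precipitate.

Next time, stain in tubes, wash once at 100 g in osmotically matched buffer, recount, and dispense with wide-bore tips, mixing often. Allow ten minutes to settle, then use well scanning. Spin down the staining solution beforehand, collect red near 590 nm, subtract unstained protoplast background, and include a 10 µM CCCP control.

If scatter persists, image intact protoplasts individually.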